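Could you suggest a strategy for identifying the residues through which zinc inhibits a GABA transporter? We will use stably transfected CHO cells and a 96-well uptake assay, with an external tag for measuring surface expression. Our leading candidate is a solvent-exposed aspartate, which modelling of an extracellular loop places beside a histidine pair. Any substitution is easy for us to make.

With a computed position and an unlimited choice of edits, you have many chances to get an encouraging answer. Function can change because something native is missing or because something alien has arrived, and the size of the change won't tell you which.

Should alanine leave your inhibition intact, lysine's charge or cysteine's ability to bind metal might still shift it, and you could credit the aspartate with a bond it never makes. This is probably the case for D206 in the dopamine transporter. The evidence is mixed across labs, so whether it extends to your carrier needs checking.

Start with alanine at every plausible candidate. Keep mutants with adequate expression and uptake, and run zinc from submicromolar to millimolar against wild type. Once you find an essential ligand, use its mutant to define background inhibition. Compare one- and two-component fits, recording the high-affinity IC50 and fraction.

Where alanine is silent, add glutamate, lysine and cysteine, but agree beforehand that modest effects of the last two won't count as proof of coordination. Silence leaves the contact doubtful, though not impossible. Revisit the loop, pursue the other candidates, and withhold the assignment until you have structural evidence with zinc bound.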